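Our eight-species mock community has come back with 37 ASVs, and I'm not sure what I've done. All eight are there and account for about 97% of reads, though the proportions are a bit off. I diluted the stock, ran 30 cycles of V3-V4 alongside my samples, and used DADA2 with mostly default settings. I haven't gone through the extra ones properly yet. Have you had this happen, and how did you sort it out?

This is a common result, and you probably haven't done anything wrong. Recovering all eight at 97% of reads is reassuring, and modestly skewed proportions are expected from primer bias and 16S copy number.

The likely sources of the extras, in order, are:

- Some are true variants within your eight species. Many bacteria carry several slightly different 16S copies, which DADA2 resolves. They will match the supplier's reference sequences exactly and can be summed by species.
- Reagent contaminants become visible when you dilute the stock. Look for unrelated genera such as Ralstonia or Bradyrhizobium. The dominant ones usually appear in your blanks too, but minor ones may not, because at a copy or less per PCR they enter reactions by chance. More template will shrink their share.
- Chimeras and PCR errors accumulate over 30 cycles. Chimeras match one member at each end, while errors sit a base or two from an abundant ASV. Try 25 cycles with a high-fidelity polymerase if your samples allow it.
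- Cross-talk brings in ASVs that are abundant in your samples, especially from neighbouring wells. Careful plate handling limits physical transfer, and unique dual indexes deal with index hopping.

I'd first confirm that the primers were removed, because DADA2 doesn't do that by default and degenerate positions create spurious ASVs. Use cutadapt or trimLeft, check that truncation leaves at least 20 bases of overlap, and make sure you ran removeBimeraDenovo.

Then align all 37 against the reference sequences, BLAST those that don't match, and look for each in your blanks and samples. That should explain most of them within an hour or so. When comparing proportions, use the supplier's expected 16S percentages, which differ from the genomic DNA percentages.

If it's still unclear, sequence undiluted, tenfold and hundredfold diluted mock beside a blank next time. Contaminants as a group will rise with dilution, though individual minor ones come and go, while true variants keep a steady ratio to their parent species.

Unless you find substantial sample cross-talk, carry on with your analysis, treating ASVs at similar abundance to the spurious ones cautiously. There's no need to tune the filters until exactly eight remain.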